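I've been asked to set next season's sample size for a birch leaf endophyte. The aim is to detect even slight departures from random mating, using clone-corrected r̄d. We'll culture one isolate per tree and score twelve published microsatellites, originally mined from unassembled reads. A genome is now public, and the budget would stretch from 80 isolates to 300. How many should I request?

Any power calculation assumes that the statistic centres on zero when nothing is happening. Here that rests on twelve inputs being independent, though they were selected with no knowledge of their positions. If some inputs duplicate others, the baseline is offset. More replication narrows the uncertainty around that offset without shrinking it.

Two reads from one region could easily have become two named markers. Their alleles would stay together through sexual reproduction, giving r̄d a positive floor. With twelve equally variable markers there are 66 pairs, so one fully redundant pair should add about 0.015. That is just the kind of slight departure we're seeking, and 300 isolates would be likelier than 80 to reject random mating falsely.

For our endophyte this is only a suspicion. Still, the ten-marker *Lecanosticta acicola* panel amounts to eight independent loci at best, because MD1 contains MD11 and MD6 shares sequence with MD10.

The request therefore waits until I've placed all twelve primer pairs on the genome. Wherever products overlap or adjoin, I'll keep a single marker. I'll then simulate power with the number that remains, budget from that, and specify that genotypes are defined and clone-corrected on the retained markers alone.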